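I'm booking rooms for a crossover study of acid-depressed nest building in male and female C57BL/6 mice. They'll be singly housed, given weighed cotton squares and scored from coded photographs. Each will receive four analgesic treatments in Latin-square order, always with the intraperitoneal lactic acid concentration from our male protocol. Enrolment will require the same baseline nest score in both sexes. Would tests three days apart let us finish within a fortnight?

Scorer bias is the usual concern with nests, but your coded photographs deal with it.

Your calendar depends on a challenge borrowed from one group wearing off on time in another. Equal performance beforehand guarantees neither an equal blow nor an equal recovery, and a lingering deficit gets charged to whichever treatment comes next. Should one sex recover slowly, its later nests would be poor regardless of drug. The Latin square would spread that error around, but a useful analgesic could still look ineffective.

There is a reason to suspect this. In Fischer 344 rats working for brain stimulation, females can be as depressed by 1.8% acid as males are by 5.4%. A single exposure to 5.4% can all but stop females responding and leave them short of baseline two weeks on. That last point has little data behind it, the cause is unknown, and laboratories differ in what they find. Neither the direction nor the ratio can be assumed for your mice, and those are not mouse doses.

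Before booking, take a few mice of each sex upward from well below your usual concentration. Stop when nesting is partly depressed to a similar degree in both, then score daily until it recovers. Set the interval from the slowest recovery, leave spare days, and make each animal's return to its original score the condition for its next test.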